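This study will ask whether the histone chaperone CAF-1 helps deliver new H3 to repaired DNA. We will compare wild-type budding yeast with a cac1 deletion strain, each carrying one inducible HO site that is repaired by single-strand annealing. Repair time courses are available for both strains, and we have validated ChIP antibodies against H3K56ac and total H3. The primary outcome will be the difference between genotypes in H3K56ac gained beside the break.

Ordinarily one would compare H3K56ac/H3 in untreated cultures, but sirtuins appear to strip the mark so quickly, despite checkpoint activation, that even wild type stays nearly flat. A delivery defect could go unseen. We will therefore grow each genotype with and without the sirtuin inhibitor nicotinamide (25 mM), present from before reassembly onward. We will compare (H3K56ac IP/input)/(H3 IP/input), relative to precut values, separately at the break and an uncut locus. Sampling will cluster around each culture's repair time, because even the protected signal fades. Evidence for this approach is narrow, so a wild-type pilot will confirm the window.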